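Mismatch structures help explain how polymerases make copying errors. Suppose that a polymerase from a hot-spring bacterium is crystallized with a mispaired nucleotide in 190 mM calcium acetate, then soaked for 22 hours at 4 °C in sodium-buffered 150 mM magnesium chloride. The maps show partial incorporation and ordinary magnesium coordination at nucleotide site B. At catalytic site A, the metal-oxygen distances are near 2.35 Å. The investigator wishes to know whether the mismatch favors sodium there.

The telling detail is the concentrated calcium in the growth solution. Calcium and sodium both sit 2.3-2.5 Å from oxygen, and calcium can keep around three-quarters of site A through a day-long magnesium soak. Replacement at site B does not exclude this. Neither does incorporation, which could have occurred at any time before freezing.

Test a 70:30 calcium/magnesium model before considering sodium. Refine from that ratio and several others, with total occupancy no greater than one and B-factors matching the coordination shell. Treat site B and the extent of reaction as separate variables.

Scattering then decides the question. Sodium placed in such a mixed site leaves about six electrons unexplained, which appear as a positive difference peak or a suspiciously small B-factor. Calcium also gives an anomalous peak, particularly at long wavelengths, although a negative result requires visible sulfur or phosphorus peaks.

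Retention is poorly documented across enzymes, and this one may exchange completely. Sodium is acceptable if these checks reveal no surplus scattering.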